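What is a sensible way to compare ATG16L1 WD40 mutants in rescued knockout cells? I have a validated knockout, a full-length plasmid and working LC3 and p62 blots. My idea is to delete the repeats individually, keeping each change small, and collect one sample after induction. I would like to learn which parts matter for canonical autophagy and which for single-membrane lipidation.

Use K490A to distinguish the pathways, and follow every construct over time. That substitution impairs single-membrane lipidation but spares lipidation induced by Torin1.

Individual repeat deletions will not give you a map. The seven repeats make one closed structure, and taking out any of them should leave both pathways close to knockout levels, even with bafilomycin. The damage can reach beyond the domain, preventing FIP200 binding although its site is untouched. Deleting the whole domain does less harm. It blocks single-membrane lipidation, while canonical autophagy continues, possibly hours late and with little basal turnover. One induced sample can miss both defects.

1. Establish stable lines at matched expression, with knockout, full-length and whole-domain deletion controls. Check full-length rescue against parental cells, because excess ATG16L1 can inhibit autophagy.
2. Induce and collect at 0, 1, 3, 6 and 12 hours, plus 24 hours for Torin1. Blot LC3 and p62. Early points expose a lag, and late points tell slow from inactive.
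3. Pair the samples with and without bafilomycin. Normalize LC3-II to loading, then subtract the value without the drug from the value with it to obtain flux.
4. Assay resting turnover by labeling with azidohomoalanine for 18 hours, chasing for two, and reading the remaining label after another 12. Higher retention means less degradation. Compare untreated lines directly, since scaling each to its own control erases the difference.
5. Co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weak FIP200 or WIPI2 binding with normal ATG5 binding points toward a recruitment problem. When a partial deletion does worse than the complete one, suspect the remnant before crediting the missing repeat with a function.

These expectations rest on limited work with tagged proteins in HeLa cells, and among the repeat mutants, binding evidence covers only repeat 2. Results elsewhere are mixed, with whole-domain removal often appearing harmless to canonical autophagy, so measure the lag yourself.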